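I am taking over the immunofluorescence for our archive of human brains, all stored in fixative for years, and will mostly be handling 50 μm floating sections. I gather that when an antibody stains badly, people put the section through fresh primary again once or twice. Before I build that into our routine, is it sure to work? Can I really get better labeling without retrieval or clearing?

Yes, repeated rounds improve faint or shallow labeling in this material, both across the section and into its depth, with no retrieval or clearing. The approach works in cortex and hippocampus, from control and Alzheimer's donors, after 4–25 years in fixative. Two rounds are enough to make some neurofilament, calbindin and synaptic antibodies usable. So I shouldn't throw anything out over one disappointing stain.

That isn't a promise for every antibody. Some that perform well in mouse fail in this tissue, and it hasn't been shown that repetition recovers them. I also can't say whether the benefit comes from the new antibody or simply the added days, but I can follow the procedure without knowing.

First, I'll put the sections in PBS under a 30-watt UV lamp for 18–24 hours to bring down autofluorescence. Next comes primary for 72 hours at 4 °C, in PBS with 0.3% Triton X-100 and 2% horse serum. I'll keep each antibody at its regular dilution, which is 1:200–1:250 for those neuronal markers. Then I'll wash, add secondary and look. Many antibodies will need nothing more.

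For any that look poor, I'll set aside three adjacent sections before touching scarce material. One gets a single round, one gets three consecutive 72-hour rounds with freshly diluted primary each time, and one gets no primary. Washing and secondary wait until the final round is over. I'll image the surface and mid-depth with laser power, gain and pinhole unchanged, and ask whether the structures I expect are easier to pick out from their background.

If someone needs 100 μm sections, three primary rounds followed by two 2-hour secondary rounds will label up to 100 μm deep, though I don't know that it beats a quicker schedule.

Since each repeat costs three days and another aliquot, one round will be our default at 50 μm. I'll write in extra rounds wherever the comparison favors them, and send the remaining poor stains for retrieval or a change of antibody.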